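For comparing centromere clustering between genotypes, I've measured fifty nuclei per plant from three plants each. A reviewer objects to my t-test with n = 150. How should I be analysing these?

The reviewer is right. Nuclei from one plant share its growth history and preparation, so your sample size is three plants per genotype. Treating them as 150 independent observations usually makes the p-value too small. I'd reanalyse them as follows.

1. Calculate one summary per plant. Use the mean for cluster counts or distances, the median for strongly skewed measurements, or the proportion if you scored nuclei as clustered or not.

2. Compare those values with Welch's t-test, using n = 3 per genotype. For more than two genotypes, use ANOVA with Dunnett's comparisons against wild type. If plants were grown and processed in matched batches, use a paired test or include batch as a block. Avoid Mann-Whitney, which cannot give a two-sided p below 0.1 with three per group.

3. Report the difference and its 95% confidence interval alongside the exact p-value.

4. Show a SuperPlot, with individual nuclei as faint points coloured by plant and the plant means overlaid. Base the error bars on those means.

A mixed model, with genotype fixed and plant random, is the better choice if nucleus numbers are uneven or you need to adjust for nuclear size or ploidy. In R with lmerTest, use lmer(score ~ genotype + (1 | plant)), giving every plant a unique ID. Yes/no scores need the binomial equivalent. With your balanced design, expect much the same answer as from the plant means.

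If the effect is no longer significant, it may still be real, since three plants can reliably reveal only large differences. More plants will help far more than more nuclei, so I'd plan an independent repeat with about six to eight per genotype and 20 to 30 nuclei each, scored blind, fixing the number beforehand from your between-plant variation.

Your response could read: "We agree and have reanalysed the data with the plant as the experimental unit (three plants per genotype, 50 nuclei per plant)."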